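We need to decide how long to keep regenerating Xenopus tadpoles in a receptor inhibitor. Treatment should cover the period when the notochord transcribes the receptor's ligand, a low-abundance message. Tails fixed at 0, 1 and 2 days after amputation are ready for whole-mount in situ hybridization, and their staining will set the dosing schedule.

Staining requires both transcript and reagent entry. Cutting opens the notochord, and healing covers it within a day. Constant expression can therefore look brief, which would end your dosing too early.

It follows that healed tails must set the conditions. Give them 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole, alongside sense controls. Support for these timings is only qualitative, so confirm any loss by hybridizing on sections before choosing when to withdraw the inhibitor.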